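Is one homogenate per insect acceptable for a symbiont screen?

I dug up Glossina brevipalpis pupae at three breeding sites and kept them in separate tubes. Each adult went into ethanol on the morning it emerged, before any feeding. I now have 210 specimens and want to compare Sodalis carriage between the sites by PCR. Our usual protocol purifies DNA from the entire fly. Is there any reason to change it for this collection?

Your usual protocol suits this collection.

The choice of body part becomes important when you survey trapped adults for trypanosomes, often alongside Sodalis. Those flies have bitten animals, and preliminary evidence suggests that parasite DNA from a meal lasts as long as eight days in the abdomen while leaving the head within 24 hours. Whole-body extracts then overstate infection. In that setting you would use the head with its proboscis, which serves for Sodalis, T. vivax, T. congolense and even T. brucei.

Your adults were preserved before their first meal, so there is no swallowed blood to mistake for infection. You are also asking only about Sodalis, which passes from mother to offspring. Any in the abdomen is real carriage, and removing that tissue would throw away useful template.

Homogenise each fly whole, purify the DNA and amplify the chromosomal haemolysin gene. Run blanks, and confirm that negative extracts amplify with tsetse primers. Conventional PCR can miss low densities, so check apparent absence by qPCR. Then report the proportion positive at each site with a confidence interval.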